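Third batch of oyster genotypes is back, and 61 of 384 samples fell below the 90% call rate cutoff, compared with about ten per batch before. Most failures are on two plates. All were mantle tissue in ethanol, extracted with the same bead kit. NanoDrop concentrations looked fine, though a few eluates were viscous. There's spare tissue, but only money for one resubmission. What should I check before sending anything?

Check DNA purity and true concentration first. My best bet is mucopolysaccharide carryover, perhaps from overloading or poor washing on those two plates. Mantle is rich in mucus, and NanoDrop can look fine when usable DNA is low. Very concentrated, intact DNA is also viscous, so see whether the viscous eluates actually failed.

Before any bench work, map call rates by well and ask the provider for control metrics. Rows, columns or edges suggest dispensing problems or evaporation. If their controls failed or the failures follow one processing run, ask for a free rerun. Also ask about reclustering without the worst samples, which may rescue borderline ones. Check whether those plates share an extraction day, collection or population.

Then compare about a dozen failures with six passes by Qubit or PicoGreen, absorbance ratios and a gel. Aim for 260/280 around 1.8 to 2.0, 260/230 above about 1.8 and a strong high molecular weight band. PCR that works at a tenfold dilution but not neat indicates inhibitors. A low smear indicates degradation, so check how well the spare tissue was preserved.

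Unless the fault was the provider's, trial fresh extractions on six to eight failures. Use about 10 to 15 mg of tissue, remove mucus and ethanol, digest fully with proteinase K, spin out debris and add an extra bead wash. Use adductor muscle if you have it. If the eluates remain viscous or inhibitory, switch to CTAB with chloroform, which removes polysaccharides well. Cleanup will not repair degraded DNA, so replace those animals if their tissue is also poor.

Once the trial extracts match your passing samples, extract the rest and normalise by fluorescence to the provider's specification. Send only those that pass, plus three or four previously successful DNAs, so that any further failure can be traced to the samples or the run.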